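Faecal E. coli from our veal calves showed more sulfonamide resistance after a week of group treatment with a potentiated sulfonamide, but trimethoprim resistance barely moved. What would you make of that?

My best bet is that the gut bacteria were effectively exposed to the sulfonamide alone. Calves clear trimethoprim much faster than most sulfonamides, and its oral availability falls as the rumen develops. That favours E. coli resistant only to sulfonamides, which a working combination should have suppressed.

The next possibility is expansion of a resident strain or plasmid carrying a sul gene without a dfr gene. For example, sul2 often travels with streptomycin and tetracycline resistance, so check whether other treatments could have selected it. Also look at your baseline, because trimethoprim resistance that was already high had little room to rise, and a few isolates per calf can miss a modest change.

The quickest check is to test your stored isolates against each drug and the combination, then run PCR for sul1, sul2, sul3 and the common dfrA genes. Varied strains that remain susceptible to the combination suggest poor trimethoprim exposure, while one dominant type suggests clonal spread.

Next time, measure both drugs in plasma and faeces about two hours after dosing and just before the next dose. If you pump concentrated stock into drinking water, assay both at the drinker too, since trimethoprim may drop out while the sulfonamide gets through. Count E. coli on plain and drug-containing agar, using low-thymidine medium for trimethoprim, before treatment, at the end and three weeks later, ideally alongside an untreated pen. If trimethoprim exposure is poor, review the delivery method, dosing interval or drug choice with the prescribing vet.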